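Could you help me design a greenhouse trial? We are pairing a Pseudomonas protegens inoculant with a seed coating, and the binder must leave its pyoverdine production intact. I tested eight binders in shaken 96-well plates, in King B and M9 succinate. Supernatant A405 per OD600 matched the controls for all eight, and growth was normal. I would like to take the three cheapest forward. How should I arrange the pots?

Hold off on choosing the three, because so far the binders have passed only in wells. Limited aeration there may keep control production so low that inhibition goes unseen in either medium. A compound that looks inert can remove a quarter or even most of the pyoverdine in flasks. How often this happens in your species is unknown, so check directly.

Retest all eight at the highest screened concentration that permits normal growth, using 10 mL of M9 succinate in 100 mL Erlenmeyer flasks at about 180 rpm. Run a parallel plate with the same inoculum, medium, solvent and temperature. Each format needs its own solvent controls and at least three biological replicates.

Sample at equivalent growth phases, subtract binder-only blanks from supernatant A405, and divide by OD600. For each format, calculate the treated-to-control ratio and its confidence interval. Where formats disagree, report both and run a dose series in the one that responds.

Then choose the cheapest three whose intervals exclude a meaningful loss in both formats. Arrange the pots in randomized blocks, including binder-free inoculated seed and uninoculated seed in every block.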